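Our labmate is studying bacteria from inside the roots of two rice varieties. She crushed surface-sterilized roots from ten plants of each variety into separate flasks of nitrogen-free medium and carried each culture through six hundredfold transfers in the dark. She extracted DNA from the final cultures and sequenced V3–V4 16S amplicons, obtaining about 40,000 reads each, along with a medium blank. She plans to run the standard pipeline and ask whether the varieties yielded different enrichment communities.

Her plan is sound. Surface-sterilized roots do give a reviewer reason to pause, because DNA extracted directly from them is mainly plant DNA. General 16S primers then amplify plastid and mitochondrial genes, leaving few bacterial reads. Such samples call for a sequenced pilot with 799F/1193R and size selection. If the host still dominates, the first PCR gets host-matched blocking oligos, capped with 3′ C3 spacers, against whichever organelles persist. These measures work unevenly across labs, so anyone using them should verify them on their own tissue.

What settles this case is the six transfers. Each diluted the original root material a hundredfold, for a total of a trillionfold, while the bacteria grew back every time. Crushed rice tissue does not multiply in that medium. Her extracts therefore contain essentially no rice DNA, and remaking the libraries would gain nothing.

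She can analyse the reads she has:

1. Trim the primers, filter by quality, denoise, merge the pairs and remove chimeras.
2. Assign taxonomy and apply the usual organelle filter. Its tally should be negligible, which she can confirm at a glance.
3. Inspect the medium blank for contaminants shared with the cultures.
4. Draw rarefaction curves and subsample to a common depth on the plateau. Enrichments are usually simple enough for 40,000 reads to be ample.
5. Build a tree, calculate weighted UniFrac distances and test variety with PERMANOVA, treating each source plant as one replicate. Check dispersion too, since cultures from one variety may simply be more variable.

Her conclusions should stay with the question she asked. Repeated transfer favours organisms that thrive in the medium, so the abundances describe the enrichments and cannot be read as abundances in living roots. With that wording, the standard analysis needs no changes.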